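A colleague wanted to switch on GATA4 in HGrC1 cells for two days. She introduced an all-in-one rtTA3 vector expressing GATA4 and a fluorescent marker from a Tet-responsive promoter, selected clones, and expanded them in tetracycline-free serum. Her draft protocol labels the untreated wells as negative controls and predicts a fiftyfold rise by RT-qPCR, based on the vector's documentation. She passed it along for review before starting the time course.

The prediction considers the vector but omits the host. HGrC1 was immortalized using Tet-Off and continues to express tTA, which binds the same operators as rtTA3. In her untreated wells, tTA should already be driving GATA4, and her serum keeps it fully active. Doxycycline releases tTA while recruiting rtTA3. She should therefore expect high, roughly level expression, and her forecast could be too large by one to two orders of magnitude.

Continuous expression from such vectors has been reported in HGrC1. The level time course and any growth effects are deductions from the mechanism, so the revised protocol should measure them.

1. She should trace the line's derivation, recording each introduced regulator and the promoters controlling the immortalizing genes.

2. She should transfect parental cells with a Tet-responsive reporter that has no rtTA. Strong signal that falls with doxycycline indicates tTA. Any PCR for tTA also belongs on parental cells, because her clones contain the closely related rtTA3.

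3. She should sample clones with and without drug at 0, 24 and 48 hours. ΔCt is transgene Ct minus reference Ct, and induction is 2^(untreated ΔCt − treated ΔCt). Baseline ΔCt and fluorescence matter most, since setting time zero to one conceals existing expression. An unchanged, abundant transcript suggests an already active promoter, while an unchanged, scarce one suggests failed delivery or activation.

4. She should measure parental growth with and without doxycycline. If tTA drives the immortalizing genes, the drug could alter proliferation regardless of GATA4.

5. If tTA is active, her two-day experiment needs a cumate switch, transient transfection or a tTA-free host. Her present clones can still serve for sustained expression, with several compared against identically selected marker-only controls.

No well should be labeled uninduced until its expression proves to be a small fraction of the treated level.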